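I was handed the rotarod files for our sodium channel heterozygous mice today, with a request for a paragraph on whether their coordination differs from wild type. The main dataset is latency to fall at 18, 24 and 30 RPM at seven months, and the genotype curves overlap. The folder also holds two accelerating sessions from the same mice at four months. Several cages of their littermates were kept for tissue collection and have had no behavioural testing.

Latency to fall measures learned skill together with coordination. Those two accelerating sessions therefore count as training, and the heterozygotes might have learned enough to conceal a deficit at all three speeds. Both genotypes had the same practice, but I cannot assume they gained equally, or that three months erased it.

The tissue littermates are my best check. I will confirm everyone's trial counts and test ages, then ask to run the untested mice at the same fixed speeds, as their first motor task, while the ages still match. I will plot by trial and sex before averaging.

If only the naive heterozygotes fall early, compensation becomes a likely explanation. If they also match their controls, I have much better support for intact coordination. Evidence for this masking is thin, and cohorts can differ for other reasons, so demonstrating it would require assigning training at random.

For now, my paragraph will say: "No genotype difference was detected in mice with two previous accelerating sessions. An impairment offset by that practice remains possible."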